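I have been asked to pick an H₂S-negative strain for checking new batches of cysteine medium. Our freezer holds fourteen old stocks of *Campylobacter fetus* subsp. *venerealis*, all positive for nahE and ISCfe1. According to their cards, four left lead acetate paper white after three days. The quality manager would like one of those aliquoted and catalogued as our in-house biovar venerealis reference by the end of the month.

Choosing straight from the cards could make a slow intermedius our negative reference. Whenever it later darkened a strip, we might reject perfectly good medium. Roughly one intermedius in five has yet to blacken the paper on day three, so none of these four is established as venerealis.

I will revive them and incubate them in cysteine medium with fresh strips, microaerobically at 37 °C, looking at 72 hours and again on day five. That second look catches most slow producers. A sealed container and an uninoculated tube will guard against mistaking contamination for late blackening, and a known intermedius will show that the medium works.

Any candidate that blackens its strip is out. The rest go to L-cysteine transporter PCR, because a few intermedius stay white even then. I will accept only a stock giving the 310 bp product, since 714 bp means intermedius whatever the paper shows.

The longer incubation has little validation behind it, so I will record both readings beside the PCR result on each new card.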